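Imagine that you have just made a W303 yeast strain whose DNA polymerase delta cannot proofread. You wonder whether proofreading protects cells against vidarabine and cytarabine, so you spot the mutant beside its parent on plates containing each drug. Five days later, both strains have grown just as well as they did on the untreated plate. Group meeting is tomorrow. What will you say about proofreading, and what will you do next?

Saying that proofreading doesn't matter would be a mistake, because yeast barely activates these drugs. The main block is adding the first phosphate. So give both strains human adenosine kinase for vidarabine and human deoxycytidine kinase for cytarabine. Then titrate the drugs on defined medium without thiamine, adenine, uracil and leucine, making sure your strains can grow there. On that medium, native uptake is enough. Choosing a transporter plus deoxycytidine kinase would spend a gene on entry and could leave vidarabine poorly activated. Spend both genes on kinases.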